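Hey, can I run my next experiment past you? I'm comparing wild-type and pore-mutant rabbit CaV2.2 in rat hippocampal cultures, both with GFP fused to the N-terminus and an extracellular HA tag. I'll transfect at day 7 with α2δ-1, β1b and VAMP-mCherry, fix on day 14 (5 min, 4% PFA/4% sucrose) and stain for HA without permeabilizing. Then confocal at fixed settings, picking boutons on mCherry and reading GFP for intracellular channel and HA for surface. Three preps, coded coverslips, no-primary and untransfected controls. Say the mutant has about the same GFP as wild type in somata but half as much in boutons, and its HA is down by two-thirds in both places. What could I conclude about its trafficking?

Without permeabilization, HA reports channels with the tag exposed outside the cell, while GFP reports the whole pool, surface and intracellular together. Picking boutons on mCherry keeps your selection independent of both.

GFP would mislead you if much of it were clipped off and diffused freely. But both constructs have the same fusion, and a pore mutation gives little reason to expect different cleavage at the cytoplasmic N-terminus. Free GFP would also tend to fill boutons in line with somatic levels, shrinking the difference you see, and the HA loss is measured separately anyway.

So, with that pattern across your three preps, you could conclude that the mutant's trafficking is impaired. It's present at about normal levels in the soma, but only a third as much is on the surface there, and half as much accumulates in boutons. Surface signal per total channel is roughly a third of wild type in somata and two-thirds in boutons, so much of the presynaptic surface deficit reflects having fewer channels in the terminals.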